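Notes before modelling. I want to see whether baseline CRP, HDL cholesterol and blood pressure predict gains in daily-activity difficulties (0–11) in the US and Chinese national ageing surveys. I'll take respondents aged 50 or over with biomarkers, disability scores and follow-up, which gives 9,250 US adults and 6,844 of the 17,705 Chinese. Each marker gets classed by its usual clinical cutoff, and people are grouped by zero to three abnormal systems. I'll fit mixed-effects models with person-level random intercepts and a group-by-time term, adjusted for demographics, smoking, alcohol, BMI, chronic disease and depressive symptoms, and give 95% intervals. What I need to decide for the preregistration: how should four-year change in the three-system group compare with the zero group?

I predict that the three-system group will gain more difficulties over four years than the zero group. The group-by-time coefficient should be positive, with the one- and two-system groups probably falling between them.

Inflammation is linked to muscle loss and frailty, while low HDL and high blood pressure mark risk of stroke, heart disease and cognitive decline. All of these erode daily function, although adjusting for chronic disease and BMI will absorb some of the difference.

I am keeping only about 39% of the Chinese sample, so could selection change this prediction? Some of that reduction is simply the age limit. People who skipped the blood draw may be frailer, but a generally healthier sample shifts both groups together. To create a false positive, inclusion would have to favour declining people with abnormal markers, or stable people with normal ones, beyond what my covariates capture. Losing the sickest high-risk people is more plausible, and that would narrow the gap with little prospect of reversing it.

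I will preregister a steeper increase in the three-system group, supported if the 95% interval for that contrast lies above zero.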